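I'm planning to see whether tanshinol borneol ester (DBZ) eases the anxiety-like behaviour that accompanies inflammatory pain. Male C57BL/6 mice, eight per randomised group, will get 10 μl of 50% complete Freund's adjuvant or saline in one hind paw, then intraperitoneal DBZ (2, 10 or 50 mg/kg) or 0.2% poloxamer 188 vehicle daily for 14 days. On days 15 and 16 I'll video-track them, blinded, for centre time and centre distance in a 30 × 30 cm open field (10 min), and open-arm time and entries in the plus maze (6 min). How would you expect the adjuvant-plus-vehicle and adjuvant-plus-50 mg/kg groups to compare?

Both tests set a mouse's urge to explore against its avoidance of exposed places. Adjuvant produces paw inflammation lasting weeks, which tends to shift that balance towards the walls and closed arms, so your adjuvant-plus-vehicle mice should spend less time in the centre and open arms than saline controls.

Could a sore paw or the drug simply change how much they walk? That would need marked immobility, sedation or stimulation. This is a small adjuvant dose in one paw, and two weeks later mice generally cover short tests quite normally. Testing also comes a day or two after the last injection, making acute drug effects unlikely, and your tracks will give total distance anyway. I wouldn't expect movement to drive the comparison.

So, if DBZ works as its anti-inflammatory rationale suggests, the 50 mg/kg group should show more centre time and distance, and more open-arm time and entries, than the vehicle group, moving towards saline values. I can't predict how complete the recovery will be, but that pattern would indicate reduced anxiety-like behaviour.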